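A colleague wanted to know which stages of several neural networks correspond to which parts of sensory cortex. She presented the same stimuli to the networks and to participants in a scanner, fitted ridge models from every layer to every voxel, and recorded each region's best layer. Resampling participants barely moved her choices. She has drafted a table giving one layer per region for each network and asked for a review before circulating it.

The table claims more than the resampling supports, because every resample used the same metric. Regression can downweight features the brain lacks. Representational similarity analysis (RSA) counts them against a layer and may choose a different one just as reproducibly. Neither is established as correct.

She should add RSA. For each layer and each participant's region, she should calculate one minus the Pearson correlation between patterns for all stimulus pairs, select the layer whose dissimilarities have the highest Spearman correlation with the region's, and score it on held-out stimuli.

For networks that outpredict a standard baseline, she should express both sets of winners as (index − 1)/(number of layers − 1) and average over participants. The decisive check is to correlate these depths between metrics across network-region pairs, then between participant halves within each metric. Poor agreement between halves signals noise. Strong agreement between halves with much weaker agreement between metrics signals metric dependence, which further recruitment is unlikely to cure.

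The revised table should show both assignments. Her conclusion should cover only what they share, possibly just the order of regions.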